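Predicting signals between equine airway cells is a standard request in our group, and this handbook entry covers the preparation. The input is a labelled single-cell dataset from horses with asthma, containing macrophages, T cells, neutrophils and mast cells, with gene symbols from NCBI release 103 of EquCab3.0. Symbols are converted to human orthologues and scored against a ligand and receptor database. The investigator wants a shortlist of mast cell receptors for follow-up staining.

Verify gene identities before conversion. Tryptase appears to be named RET in this reference, and because that is a valid human symbol, matching by name can silently turn an abundant protease into a convincing receptor.

1. Confirm the mast cell label with GATA2, MS4A2 and FCER1A, because the next check depends on knowing the cell type.
2. Review the cluster's largest fold changes. RET near the top with no tryptase in sight suggests misplaced counts.
3. Retrieve that feature's protein from your reference and compare it with human tryptases, because its name cannot settle the matter. Close homology, an intact histidine, aspartate and serine triad, and about 275 residues support tryptase. The kinase is about four times longer.
4. If it matches, record it as "tryptase (annotated as RET)" and remove its link to human RET. Document whichever tryptase symbol you substitute, since this evidence cannot distinguish TPSAB1 from TPSB2.
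5. Score interactions with the corrected mapping and redo earlier runs, because any RET signalling predicted from that row could send the investigator after the wrong antibody.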